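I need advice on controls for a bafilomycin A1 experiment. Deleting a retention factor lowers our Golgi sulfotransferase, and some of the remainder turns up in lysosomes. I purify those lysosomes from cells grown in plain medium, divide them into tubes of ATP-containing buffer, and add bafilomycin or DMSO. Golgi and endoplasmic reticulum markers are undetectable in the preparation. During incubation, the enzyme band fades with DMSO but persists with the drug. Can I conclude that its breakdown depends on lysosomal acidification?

Yes, provided the routine controls hold. Bafilomycin rescue becomes misleading when living cells receive the drug for many hours. It then affects the Golgi as well and can apparently hold a protein there, preserving it by preventing delivery. You add the drug to purified organelles. Delivery finished before exposure began, and there is no transport from the Golgi left to interrupt, so you can run this as an ordinary inhibitor assay.

1. Split each preparation into equal aliquots in isotonic buffer with ATP and magnesium. Save a starting sample, and match the DMSO concentration across the remaining tubes.

2. Incubate drug and vehicle samples together at 37 °C and collect several time points. Stop each reaction in denaturing sample buffer, loading the entire reaction so that leakage cannot pass for digestion.

3. Confirm with a pH-sensitive probe that vehicle-treated lysosomes remain acidic and that bafilomycin raises their pH. The existing gradient takes time to dissipate, so protection may lag.

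4. Check integrity in spare aliquots by pelleting the organelles and assaying the supernatant for a soluble lysosomal enzyme. Release should be low and similar in both conditions.

5. Blot for the sulfotransferase within the linear range of detection, verifying the band against material from cells lacking it. Normalize to a lysosomal membrane marker, then divide by the starting value to obtain the fraction remaining.

6. Repeat with independent preparations and compare the decay curves.

The pH and integrity checks matter most, because they tie protection to the intended action of the drug. If both pass and bafilomycin consistently slows the loss, report that breakdown of the enzyme in these lysosomes depends on acidification. Partial protection is reasonable, since some proteases retain activity at higher pH. Your conclusion applies to the pool you isolated, and does not say what share of the cell's enzyme takes this route.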